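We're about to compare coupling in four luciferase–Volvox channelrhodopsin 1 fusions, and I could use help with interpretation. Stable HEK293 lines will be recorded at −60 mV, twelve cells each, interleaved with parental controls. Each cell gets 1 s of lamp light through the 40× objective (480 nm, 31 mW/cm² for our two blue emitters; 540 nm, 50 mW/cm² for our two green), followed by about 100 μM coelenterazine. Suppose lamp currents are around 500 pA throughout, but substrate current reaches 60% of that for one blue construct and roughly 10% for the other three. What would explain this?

I start with what the electrode sees, which is about 300 pA after substrate in one line and 50 pA in the others. If no luciferase were driving a channel, could coelenterazine or its solvent produce that? Such a current should also appear in the parental cells and be similar across lines. It could matter for the 50 pA responses, which the controls will reveal, but it would hardly give one construct an extra 250 pA.

Then I wonder about the denominator, since the lamp settings need not open the same fraction of channels. The blue setting supplies about 55% as many photons as the green, and this channel absorbs less well at 480 nm. As a rough estimate, blue excitation could be two to three times weaker, with a smaller difference in current as the channel approaches saturation. That could flatter the blue ratios, and equal lamp currents don't exclude it because expression may differ. But it falls short of sixfold, and, decisively, the two blue constructs share the same lamp setting and the same 500 pA reference while still differing sixfold. The illumination cannot explain the standout.

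Could that line simply have more channels at the surface? I would then expect a larger lamp current than in the other blue line, and it has none. Taking the ratio within each cell also largely removes channel number.

I would therefore read this as substantially better functional coupling in that blue fusion. Most likely its luciferase delivers more excitation to each channel, through higher output or more favourable distance and orientation for energy transfer. A bright blue donor can readily beat a dimmer green one because the channel absorbs broadly. Measuring luminescence relative to surface expression would help separate brightness from geometry. I would report 60% and 10% as fractions of the stated lamp responses, without finely ranking the three weaker constructs across colours.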